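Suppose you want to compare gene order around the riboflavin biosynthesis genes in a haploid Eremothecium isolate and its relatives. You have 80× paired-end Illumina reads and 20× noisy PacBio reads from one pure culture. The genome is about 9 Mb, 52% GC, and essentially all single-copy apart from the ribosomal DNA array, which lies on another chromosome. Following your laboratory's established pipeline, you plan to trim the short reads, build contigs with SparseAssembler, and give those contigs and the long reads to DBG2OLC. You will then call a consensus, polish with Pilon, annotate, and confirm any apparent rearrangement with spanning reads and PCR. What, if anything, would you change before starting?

A haploid genome of 9 Mb with little repetition is a forgiving thing to assemble. There are no alternative alleles to split contigs, 52% GC should cause little coverage bias, and a pure culture makes contamination unlikely. On those facts, the established pipeline looks suitable.

Suppose, though, that you finished carefully and reported the wrong gene order. The most plausible cause would be a false join, where a chimeric long read or a repeated short-read contig connected two distant regions. Pilon would probably leave that join in place, since it mainly repairs local errors.

How likely is that here? DBG2OLC uses accurate contigs as landmarks along the long reads, and nearly all your landmarks should be unique. The one substantial repeat, the ribosomal array, will probably collapse or end a contig, but it lies on another chromosome. Chimeric reads generally have individual breakpoints, so at 20× they should be outnumbered by reads showing the true arrangement. A surviving false join would also probably appear as a rearrangement, which you already intend to test. It would be a remarkable coincidence for an error to recreate the order in a relative.

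You might worry that 20× is thin for noisy reads. It would be for an assembly built from them alone, but this hybrid method is designed for modest long-read coverage, and the 80× short reads supply the base accuracy. Remaining small insertions or deletions could disrupt a gene model, but they would not move the gene. A contig ending near a riboflavin gene would be a visible gap in your knowledge, and would not suggest a false answer. A newer assembler might give longer contigs without changing these local comparisons.

I would change nothing and start the pipeline as written, keeping your confirmation of apparent rearrangements by spanning reads and PCR. I am quite confident that it will recover the gene order around these loci, although I would not expect every chromosome to come out in one piece.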